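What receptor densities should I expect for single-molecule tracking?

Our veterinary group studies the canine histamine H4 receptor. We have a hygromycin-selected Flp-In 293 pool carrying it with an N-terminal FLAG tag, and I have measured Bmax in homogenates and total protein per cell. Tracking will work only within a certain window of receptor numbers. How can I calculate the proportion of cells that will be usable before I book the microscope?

You cannot get that proportion from Bmax alone. The natural shortcut is to see whether the average lies in your window and assume that Flp-In keeps most cells near it. That works for some receptors. For others, a fully resistant pool stretches from undetectable to very heavily expressing cells, and few may be near the average. The cause and frequency of this are not well established, so check your own pool.

**Measure the spread.** This matters most. Run anti-FLAG flow cytometry with untransfected host cells setting the threshold, and keep the negatives in the analysis. Prepare live cells on ice for surface receptor and permeabilised cells for total receptor. Calibrate whichever compartment your radioligand reaches, remembering that internal receptor will not be available for surface tracking.

**Set the scale.** Mean receptors per cell are M = 0.602 × Bmax (fmol/mg) × cellular protein (pg per cell). Multiply each background-corrected intensity by M divided by the mean corrected intensity. Resample these values and count how many land in your window, allowing for the surface share if you calibrated total receptor.

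**Fit a mixture if you prefer.** Put a fraction f near zero, leaving a mean of m = M/(1 − f) for positives. If they appear lognormal with coefficient of variation c, then σ² = ln(1 + c²) and μ = ln(m) − σ²/2. The whole pool's coefficient of variation is √[(c² + f)/(1 − f)].

**Compare scenarios if you cannot stain yet.** At constant M, combine f values of 0, 0.25 and 0.5 with c values from 0.35 to 1.5. None is an estimate for your cells. Try low nonzero counts for negatives too, since cytometry can miss sparse receptors. If the booking decision changes, get the flow data first.

**Validate the result.** Your simulated cells should match M, the observed negative fraction and the bright end of the histogram. Where practical, co-stain a signalling readout to compare positives and negatives within a well.

The shortcut is fine if you find one narrow positive peak. Sorting the brightest tenth can improve uniformity, though it may overshoot your window, and you would need fresh binding and flow measurements.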